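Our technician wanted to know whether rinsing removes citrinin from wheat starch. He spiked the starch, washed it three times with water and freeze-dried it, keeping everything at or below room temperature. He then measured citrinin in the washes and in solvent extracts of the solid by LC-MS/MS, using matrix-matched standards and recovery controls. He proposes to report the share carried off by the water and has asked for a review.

His approach is appropriate. Covalent binding becomes a concern when citrinin is heated with starch, as in baking. Under those conditions, some toxin can attach to the polymer and escape solvent extraction. Finding it requires digesting the heated starch with α-amylase and looking for sugar conjugates that have shed water and CO₂.

These samples never rose above room temperature, so the heat that drives that reaction was absent. There is no reason to add a digestion or a conjugate search. Citrinin may cling physically to the granules, but that is an ordinary extraction issue, which his recovery controls address.

He should go ahead with the usual calculation. For each wash, he multiplies concentration by volume, then sums the amounts and divides by the amount spiked. Adding the recovery-corrected residue in the solid lets him check that the balance closes within the assay's uncertainty. The report should say that the starch was spiked, since natural contamination may wash out differently, and that the removed citrinin is now in the rinse water.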